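A cereal breeder would expect freshly cold-hardened leaves to be ideal for ranking winter hardiness. Yet their fluorescence after a laboratory freeze predicts survival poorly. Undamaged leaves gathered in late winter do better, possibly because natural frosts condition their photosynthetic membranes. The general point is that a uniform test still measures material shaped by its recent surroundings.

**Exercise**

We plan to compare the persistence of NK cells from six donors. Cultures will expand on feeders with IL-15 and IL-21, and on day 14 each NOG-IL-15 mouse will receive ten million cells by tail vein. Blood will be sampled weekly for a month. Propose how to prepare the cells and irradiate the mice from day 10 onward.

**Solution**

The test is fixed but its lead-up is open, and states acquired during a lead-up tend to persist. The culture medium matches the field weather, the cells match the leaves, and transfer matches the laboratory freeze. Cells supplied with cytokines to the end can cause weight loss at 24–48 hours, probably because they are still activated. Some donors cause drastic losses, so their groups could disappear before the first blood sample.

The leaves need more exposure, but these cells can need less. The analogy cannot tell you that, or that two to four days of cytokine withdrawal can prevent the loss without reducing engraftment.

On day 10, give 0.9 Gy, as 1.5 Gy is too harsh a starting dose for this strain. On day 12, wash all cultures and reseed without any cytokines. On day 14, recount viable cells and inject. Because other laboratories report mixed outcomes, pilot each donor against irradiation alone and weigh daily. Weight should stay stable.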